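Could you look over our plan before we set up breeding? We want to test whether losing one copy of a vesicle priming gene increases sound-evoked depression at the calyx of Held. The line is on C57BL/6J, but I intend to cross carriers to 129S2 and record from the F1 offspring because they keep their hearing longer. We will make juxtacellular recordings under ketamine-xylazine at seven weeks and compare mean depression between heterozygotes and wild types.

That cross could lead you to report that gene dosage has no effect when it does. Principal neurons in these hybrids fire spontaneously about twice as fast as in C57BL/6J, and sound produces very little further depression, probably because the synapses are already tonically depressed. Both genotypes could look flat.

Here is what I would do.

1. Keep the line on pure C57BL/6J and use littermates aged 30–60 days. This is the decision that matters most. Hearing can still be normal at that age, which you should verify with auditory brainstem responses.
2. Record each neuron in silence to obtain its spontaneous rate. Those below 20 Hz are the most informative. Budget for two to three recorded cells for every quiet one you need.
3. Present 400 ms broadband bursts at 80 dB SPL, which should sustain roughly 150 Hz. Add a second burst after gaps of 40–1280 ms, in 4 s sweeps, to follow recovery.
4. Take the maximum rate of rise of the extracellular EPSP as strength, since its peak runs into the spike. Divide the mean in the final 50 ms of the burst by the pre-sound mean.
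5. Graph that ratio against spontaneous rate, and test genotype separately below and above 20 Hz. A grand mean can hide much of an effect.
6. Inspect the first wild types. Quiet cells should drop to around 60% of baseline, and recovery should have a time constant near 200 ms.
7. Verify that the genotypes have similar spontaneous and evoked rates. If heterozygotes were simply quieter at rest, they could appear to depress more with no change in priming.

The strain advice comes from few animals and a single cross, and tonic depression is an inference. If you change the background, age or anesthetic, measure resting rates and depression in a pilot first.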